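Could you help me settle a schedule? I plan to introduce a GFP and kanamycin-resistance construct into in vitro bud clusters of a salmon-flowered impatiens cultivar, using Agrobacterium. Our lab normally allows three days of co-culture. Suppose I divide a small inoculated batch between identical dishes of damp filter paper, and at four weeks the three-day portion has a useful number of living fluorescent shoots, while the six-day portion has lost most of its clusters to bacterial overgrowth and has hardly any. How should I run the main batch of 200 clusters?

With that result, run it for your usual three days.

There is a real case in which a customary co-culture is too short. Bud clusters of *Impatiens walleriana* show no GFP after one or two days with Agrobacterium, while roughly 30% express it after six or seven, so six days is the normal starting point for them. You, however, would have a direct comparison in your own cultivar, with the same inoculum and the same paper. It would show that three days works and that six costs you most of the tissue. That is the better guide for this material.

Repeat the conditions of your successful portion. If you need a written recipe to check them against, this is a workable one for impatiens clusters.

1. Cut clusters about 5 mm across and record how many you start with.
2. Suspend the bacteria at an OD600 of 0.5 in half-strength MS medium with 30 g/L sucrose and 0.2 mM acetosyringone at pH 5.4. Immerse the clusters for 30 minutes.
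3. Pipette off the suspension. Put the clusters in 100 mm dishes, without agar, on filter paper dampened with 40 µL of inoculation medium.
4. Keep them at 24°C in darkness for three days, watching for drying and overgrowth.
5. Transfer them to shoot induction medium with 250 mg/L carbenicillin to suppress the bacteria and 50 mg/L kanamycin for selection.
6. Four weeks after inoculation, divide the number of clusters with living fluorescent growth by the number you started with. Count overgrown or dried clusters as failures, since scoring only survivors would hide those losses.
7. Pick out the fluorescent shoots, then elongate and root them under selection. Fluorescence alone does not prove integration, so confirm the plants by Southern blot.

A short co-culture that already delivers shoots should be kept. Book the transfer of all 200 clusters for day three.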